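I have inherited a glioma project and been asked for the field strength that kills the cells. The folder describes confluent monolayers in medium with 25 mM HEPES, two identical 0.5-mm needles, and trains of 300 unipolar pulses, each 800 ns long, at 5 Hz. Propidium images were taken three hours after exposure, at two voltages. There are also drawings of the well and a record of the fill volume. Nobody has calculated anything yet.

Can I simply match these borders to a simulated field? That would be unsafe if gas had insulated the cathode and redirected the current, which can happen on thin needles during lethal trains of pulses around 100 µs or longer. I would then need to repeat the work with a wider cathode. These pulses last 800 ns, well inside the range of 10 µs or less where matched thin needles serve. The images were also taken within 2–4 hours, after resealing and before overnight detachment and regrowth could shrink the lesions. I can do the ordinary analysis.

First, I will model the actual needles, well, and liquid depth at 1 V, reading the field about 5 µm above the plastic, where the cells sit. The medium was already well buffered.

Next, I will pick wells whose borders lie 0.3–1 mm from the electrode. In each, I will measure the distance r from the anode center to the border, at right angles to the line joining the needles. I will skip the cathode because cells can peel there.

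The threshold is then V × e(r), the applied voltage times the modeled field per volt at that spot. The higher voltage should give a larger radius but the same threshold. Results with this approach differ among labs, so I want to see that agreement myself.

I will also run the strongest train over a thermochromic sheet placed under the tips to check heating. If nobody has timed the response of this line, I will stain separate wells at intervals up to 24 hours and confirm when the lesion is largest after resealing, since slowly dying cells may need longer.

My report will give the value for 300 pulses of 800 ns at 5 Hz only, and will say that tissue needs separate validation.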